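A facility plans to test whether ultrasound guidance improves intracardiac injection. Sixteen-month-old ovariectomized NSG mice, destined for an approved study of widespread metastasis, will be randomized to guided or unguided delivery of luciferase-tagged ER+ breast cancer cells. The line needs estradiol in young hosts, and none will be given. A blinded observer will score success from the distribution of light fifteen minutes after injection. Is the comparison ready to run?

The cells were characterized in one sort of host and will be used in another, which can overturn expectations about what they need to grow. Indeed, old mice can support ER+ metastases in brain and body without ovaries or added estradiol, so forecasts from young mice can badly understate their disease.

To distort a result, however, that difference must have time to act through tumor outgrowth. The score here is fixed at fifteen minutes, when light shows where the circulation has carried the cells. These mice may well develop extensive disease in the later study, but it cannot change where the injection went.

The comparison can run as written. Count body-wide signal as success and signal confined to the chest as failure, and compare the proportions between methods.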